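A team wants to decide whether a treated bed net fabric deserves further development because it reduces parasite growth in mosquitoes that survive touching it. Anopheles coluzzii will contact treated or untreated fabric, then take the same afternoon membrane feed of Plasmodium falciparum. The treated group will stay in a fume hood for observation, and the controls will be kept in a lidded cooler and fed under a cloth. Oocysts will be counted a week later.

1. What must change first?

Give both groups identical lighting and enclosures before, during and after feeding.

2. Why isn't sharing a feed enough?

A. coluzzii enclosed in darkness across those stages acquire P. falciparum more often and develop more oocysts than those normally lit, even when fed simultaneously with no detectable difference in meal size.

3. Suppose the original plan gave fewer oocysts after treated fabric. Should development proceed?

That result would be confounded, because covering only the controls could make inactive fabric look protective. Repeat with matched housing before investing.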